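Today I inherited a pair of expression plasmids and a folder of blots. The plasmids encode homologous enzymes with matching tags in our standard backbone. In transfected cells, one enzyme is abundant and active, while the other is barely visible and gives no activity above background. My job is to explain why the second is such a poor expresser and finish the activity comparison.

My first instinct is to blame the enzyme, since everything else matches. But that assumes the backbone treats both coding sequences alike. It could be throttling just one, and nothing in this folder would tell me. Even a gap this large might close in another plasmid. I have no good estimate of the odds, so I need to try it.

I'll read our vector sequences from promoter to start codon and pick one with a different 5′ untranslated region. Both enzymes must move, because the strong one might improve too. Tags and Kozak sequences stay as they are.

Then I'll run all four constructs together, with two preps each, check linearity by diluting the lysates, and compare the loading-normalized weak/strong ratio between backbones. If it climbs toward one, the label "poor expresser" goes. If it stays low, mRNA and half-life experiments become worth my time.

For activity, I'll need matched protein levels, background subtraction and a normally expressed catalytically dead control. Equal abundance won't necessarily mean equal activity.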